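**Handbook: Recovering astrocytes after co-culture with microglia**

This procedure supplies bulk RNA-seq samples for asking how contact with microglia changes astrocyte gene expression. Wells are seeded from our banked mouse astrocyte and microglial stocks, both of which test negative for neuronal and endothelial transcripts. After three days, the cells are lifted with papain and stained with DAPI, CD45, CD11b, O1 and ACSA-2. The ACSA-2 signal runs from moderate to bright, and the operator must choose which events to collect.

Most people would first try collecting everything above the fluorescence-minus-one control, and here that is correct. A bright-only gate is needed for dissociated adult brain, where ACSA-2-intermediate events bring neuronal and endothelial RNA through the viability and exclusion gates. These wells are seeded from stocks containing neither source.

1. Gate cells by scatter, then select DAPI-negative singlets. This removes dead cells and most astrocytes stuck to microglia.
2. Exclude events positive for CD45, CD11b or O1. Microglia are the main contaminant here, and their Fc receptors can bind the ACSA-2 antibody. Any stray oligodendrocytes can also stain weakly.
3. Set the ACSA-2 threshold with a fluorescence-minus-one tube from the same culture, so that it reflects these cells' background.
4. Collect all positive events, both moderate and bright. Trimming the dimmer cells would cost yield and could remove astrocytes that responded to the microglia.
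5. Apply the same criteria to every well, so that conditions remain comparable.
6. Check Aldh1l1 and Slc1a2 in the libraries to confirm identity, and Ptprc and Itgam to detect microglial carryover.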